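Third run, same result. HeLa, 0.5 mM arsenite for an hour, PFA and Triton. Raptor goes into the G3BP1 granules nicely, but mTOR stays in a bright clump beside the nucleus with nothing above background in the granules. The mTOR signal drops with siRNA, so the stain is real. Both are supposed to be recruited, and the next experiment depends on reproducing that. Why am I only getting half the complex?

Suspect your mTOR antibody first. Cell Signaling 7C10, the usual choice, shows lysosomal mTOR but can miss the granule pool, and siRNA only validates the signal you can see. Your clump is probably mTOR on lysosomes clustered by arsenite, which a LAMP1 or LAMP2 co-stain will confirm.

Try an antibody that detects granule mTOR, such as Santa Cruz sc-1549-R, with G3BP1. It and 7C10 are both rabbit, so use separate, identically treated coverslips. If it's unavailable, screen antibodies against other mTOR epitopes. Measure granules away from the clump against adjacent cytoplasm.

The difference may reflect epitope access, but cross-reactivity isn't excluded, so confirm that any granule signal drops with mTOR siRNA. Check Raptor by knockdown as well, with a G3BP1-only coverslip for bleed-through.

Your PFA and Triton should work. If granules stay negative, compare with methanol (10 minutes at -20°C) and match the exact stress conditions you're reproducing, as recruitment may depend on dose, timing and stressor.

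If mTOR is still undetectable, stop repeating and build the next experiment around Raptor sequestration, since astrin can recruit Raptor to granules without mTOR. Reduced mTOR in a Raptor immunoprecipitation after arsenite would support that (lyse in 0.3% CHAPS, since Triton splits the complex). If you need mTOR itself in granules, pilot sorbitol stress before committing.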